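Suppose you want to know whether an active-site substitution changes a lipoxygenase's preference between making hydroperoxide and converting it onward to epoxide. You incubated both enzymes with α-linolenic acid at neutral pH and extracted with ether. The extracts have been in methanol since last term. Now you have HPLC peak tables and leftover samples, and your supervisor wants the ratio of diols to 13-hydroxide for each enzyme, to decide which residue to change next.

Before you choose a residue, ask whether those diols represent all the epoxide. You learned that leukotriene A4 is destroyed by water in seconds. Its relatives need not be. Some of the 15,16-epoxytriene apparently comes through thirty minutes of incubation and the extraction too. And where did you put it? You put it in a nucleophile for months. Methanol slowly opens it to two 9-methoxy-16-hydroxy isomers, one to one, and your numerator leaves both out.

Go back to the silica trace at 270 nm and look for equal peaks ahead of the diols. Confirm them by GC/MS, where the silylated methyl esters should have a mass of 410, against 468 for diols. Label them solvent artifacts. Then, working in moles, divide adducts plus hydrolysis diols by the 13-hydroxide. Remember that double dioxygenation can supply 9,16-diols too.

Will the error cancel between enzymes? You cannot count on it. Our evidence comes from one system, and nobody knows the surviving fraction. Repeat both incubations, analyze promptly, and compare portions stored in methanol and dry acetonitrile. Then pick your residue.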